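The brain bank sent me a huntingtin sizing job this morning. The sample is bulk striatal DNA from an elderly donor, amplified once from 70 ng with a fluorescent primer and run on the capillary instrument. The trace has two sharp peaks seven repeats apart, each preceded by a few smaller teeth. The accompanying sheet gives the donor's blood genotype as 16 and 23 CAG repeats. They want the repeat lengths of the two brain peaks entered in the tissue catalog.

A rushed report might label these peaks unconfirmed expansion products, simply because they come from old striatum and a single reaction. That would delay a perfectly good genotype.

The doubt belongs to tracts of around a hundred repeats or more that have spread over many lengths. There, a local bump may rest on very few amplified molecules, and I would want several independent PCRs before listing it.

This donor's alleles are 16 and 23 repeats long. Such short tracts amplify readily and change very little in bulk tissue. Each accounts for about half of the templates, and the seven-repeat gap is just the difference between the two inherited alleles. The little teeth in front are ordinary stutter. There is no broad expanded tail in which chance could build a peak.

I will check the ladder and the blank, size the tallest tooth of each allele against our sequenced control, and compare the calls with the blood record. Then I will enter both lengths from this one trace.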